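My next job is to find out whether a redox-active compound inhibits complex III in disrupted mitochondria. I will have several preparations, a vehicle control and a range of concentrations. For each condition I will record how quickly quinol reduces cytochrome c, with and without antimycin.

My activity value will be a difference, so either rate could pull it down. In disrupted mouse brain mitochondria, 50 μM resveratrol lowers it, apparently by raising the antimycin-insensitive rate while the total holds up. Matching blanks to doses won't protect me from misreading that.

I'll plot total, insensitive and total minus insensitive together at every dose, in the same absolute units. If the total drops and the background stays put, I'll take that as support for inhibition. If the background climbs as the difference shrinks, I'll report that and seek independent evidence before deciding.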